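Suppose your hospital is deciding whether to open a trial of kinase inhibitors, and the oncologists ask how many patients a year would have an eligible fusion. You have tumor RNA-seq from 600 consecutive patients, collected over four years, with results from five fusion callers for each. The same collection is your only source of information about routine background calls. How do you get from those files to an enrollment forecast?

Your forecast depends on what survives cleanup. Imagine pooling everything and deleting whatever recurs. If one program falsely reports a kinase fusion throughout the archive, that pair goes, its real carriers go with it, and you underestimate enrollment.

So record who called what, and take the vote before you measure recurrence. Harmonize the gene pairs, then try two or three votes, choosing with confirmed positives. For each pair, divide the number of patients reaching that vote in one sample by 600. Remove pairs above 10%, provided your commonest driver lies well below that. Look at each program's own rate as well. When only one keeps reporting a pair, discount it and ask what the others saw.

Next, remove likely read-throughs and require four reads from some caller. Spare known pathogenic pairs with two votes from these filters, and review those with one.

This way of counting has had little testing, so check that confirmed cases survive when left out of the table, with and without that exemption. Now count the eligible patients and divide by four.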